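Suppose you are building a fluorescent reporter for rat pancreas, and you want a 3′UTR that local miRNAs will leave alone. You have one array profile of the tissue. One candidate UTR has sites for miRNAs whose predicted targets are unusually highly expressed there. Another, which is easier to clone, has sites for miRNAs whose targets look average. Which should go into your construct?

Many of you will choose the first, reasoning that high targets mean missing miRNAs. But comparing genes within a profile informs us in only one direction. Low targets point to an abundant miRNA, while high targets indicate no detectably greater scarcity than average ones. Those high genes tend to have lengthy, GC-poor 3′UTRs, and may be high for reasons of their own.

So screen for families with lowered targets and avoid their sites. On that criterion, our candidates tie. Start with the easier clone and test it, since some abundant miRNAs leave no signature.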